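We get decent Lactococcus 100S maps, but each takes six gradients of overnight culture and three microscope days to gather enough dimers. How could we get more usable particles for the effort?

First, dialyse and screen your 70S fractions. In Lactococcus they can be rich in dimers, probably because HPF is itself a dimer, so a ribosome carrying it can later capture another. Yield may vary, so count pairs by hand. Classify dimers from both fractions together, and pool them if they mix across classes.

100S particles can also dissociate during dilution and handling. Rerun some final 100S sample on a gradient: a large 70S peak confirms it. If so, try GraFix, using 10 to 30% sucrose with 0 to 0.1% glutaraldehyde in HEPES, then quench. Keep an unfixed comparison.

If dimers survive but holes are sparse, use grids with 2 nm continuous carbon, which often need around tenfold less material. Start near 50 nM ribosomes and adsorb for 30 seconds. If crowded micrographs still yield few dimers, pick manually, or pick individual 70S particles and re-extract in larger boxes to find partners.

Should the original 100S peak be small, compare harvest times, with modest HPF overexpression as the fallback, since excess may favour monomers. Beam image shift collection also saves considerable time.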